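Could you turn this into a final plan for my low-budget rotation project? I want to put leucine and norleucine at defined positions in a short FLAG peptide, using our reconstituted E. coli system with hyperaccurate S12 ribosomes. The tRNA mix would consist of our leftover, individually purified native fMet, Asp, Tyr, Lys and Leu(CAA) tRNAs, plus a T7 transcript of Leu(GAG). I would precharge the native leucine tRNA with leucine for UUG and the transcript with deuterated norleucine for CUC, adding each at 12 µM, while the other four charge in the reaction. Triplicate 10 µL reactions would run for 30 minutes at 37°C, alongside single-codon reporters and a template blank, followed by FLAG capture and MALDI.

The codon assignment looks sound. UUG and CUC differ at both the first and third positions, so cross-reading should be slight, especially on hyperaccurate ribosomes. Those ribosomes may also reject the unmodified transcript more often, but that should mainly cost yield, and MALDI needs little peptide. Your other four tRNAs cover initiation and FLAG, and deuteration separates two residues that otherwise have identical masses.

The larger risk is leucyl-tRNA synthetase, if your usual enzyme mix contains it or it carries over from precharging. It recognizes both leucine tRNAs, largely regardless of anticodon, so it could refill the spent transcript with leucine. Its editing site can also strip norleucine from the tRNA. Precharging would then control only the earliest products, with leucine increasingly appearing at CUC. Withholding free leucine alone would not fully prevent this, since hydrolysis of the precharged native tRNA releases some. I am confident this route exists, though less sure how much scrambling 30 minutes would produce.

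Methionyl-tRNA synthetase also accepts norleucine, but the small amount released should compete poorly with the methionine supplied for initiation. Your leftover native tRNAs could contain traces of other leucine isoacceptors, although those in the four uncharged stocks would stay harmless without their synthetase. Any charged contaminant in the Leu(CAA) stock should show in the CUC reporter. The reporters also cover positional swaps, which the intact mass of a doubly substituted peptide would hide.

For the final plan, assemble the translation mix without leucyl-tRNA synthetase, supplying only Met, Asp, Tyr and Lys as free amino acids. Remove the charging enzyme from each precharged tRNA by acidic phenol extraction and ethanol precipitation. Then run your triplicate 10 µL reactions, reporters and blank with both tRNAs at 12 µM for 30 minutes at 37°C, followed by FLAG capture and MALDI.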